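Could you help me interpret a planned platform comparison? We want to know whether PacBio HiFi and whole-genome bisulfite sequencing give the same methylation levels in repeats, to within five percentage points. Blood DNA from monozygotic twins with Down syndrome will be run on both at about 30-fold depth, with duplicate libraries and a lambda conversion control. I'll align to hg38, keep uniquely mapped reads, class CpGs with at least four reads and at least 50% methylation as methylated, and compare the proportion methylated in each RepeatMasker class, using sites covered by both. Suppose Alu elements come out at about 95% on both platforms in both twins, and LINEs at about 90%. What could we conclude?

You could conclude that both platforms call similar proportions of shared repeat CpGs methylated, but not that their methylation levels agree within five points.

The 50% cutoff discards the information you need. Most repeat CpGs lie well above it, so a site reading 90% by bisulfite and 75% by HiFi counts as methylated on both. A systematic 15-point gap could leave your percentages almost unchanged, and neither duplicates nor the lambda control would expose it in that summary.

Use the same data to compare continuous methylation fractions at shared, well-covered sites. For each repeat class and twin, check whether the mean paired difference and its confidence interval lie within ±5 points.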